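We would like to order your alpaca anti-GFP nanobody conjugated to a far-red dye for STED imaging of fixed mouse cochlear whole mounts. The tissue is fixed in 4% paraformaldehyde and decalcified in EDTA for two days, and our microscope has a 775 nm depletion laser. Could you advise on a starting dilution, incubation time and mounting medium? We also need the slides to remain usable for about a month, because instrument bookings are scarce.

A good starting point is 1:250, overnight at 4°C with gentle rocking, followed by mounting in ProLong Diamond. The best dilution depends on stock concentration and GFP abundance, so try 1:100 and 1:500 on spare turns, alongside GFP-negative tissue. For 775 nm depletion, choose Abberior STAR 635P or STAR RED if offered. ATTO 647N also depletes well but can give more background, while Alexa Fluor 647 bleaches faster under STED.

Two days in EDTA is generally compatible with GFP staining. Wash it out thoroughly, remove the tectorial membrane, then block and permeabilise for one to two hours in PBS with 5% normal serum and 0.3% Triton X-100. Stain in the same buffer and wash at least three times for 20 minutes. If deeper structures label weakly, extend staining to 48 hours. If the signal is weak throughout, try shortening fixation to 30 to 60 minutes, or use an anti-GFP primary and secondary for amplification, at some cost in resolution.

For month-long storage, postfix the washed tissue in 4% paraformaldehyde for ten minutes, since nanobodies can slowly dissociate. Quench with 100 mM glycine and rinse. Mount with the hair cells facing a #1.5H coverslip and as close to it as possible, because STED resolution falls with depth. Cure for 24 to 48 hours in the dark, seal, and store flat at 4°C, where slides should last the month.

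Curing media can flatten tissue somewhat, so if three-dimensional shape matters, use a non-curing glycerol-based antifade with a thin spacer and seal it well. Avoid standard Vectashield, which can quench some far-red dyes. Check one slide on an ordinary confocal before your booking, leaving the best regions unbleached for STED.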